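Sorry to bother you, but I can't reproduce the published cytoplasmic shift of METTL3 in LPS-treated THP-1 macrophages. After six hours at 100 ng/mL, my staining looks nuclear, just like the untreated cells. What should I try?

I'd first check that your cells are responding to LPS, because PMA differentiation varies a lot and can leave them already activated. Stain for nuclear p65 at 30 to 60 minutes, or measure secreted TNF at four hours. If the response is weak or the baseline high, try 25 ng/mL PMA for 48 hours, followed by 48 to 72 hours of rest, and use fresh LPS in medium containing serum.

If they respond, compare your antibody clone and fixation with the protocol you're following. Abcam ab195352 stains nuclear METTL3 well yet largely misses the cytoplasmic pool, although it detects both on blots. If that's yours, switch to Proteintech 15073-1-AP, which stains both, and check background against a knockdown. Otherwise, try the protocol's antibody or one against another region, comparing PFA with methanol for 10 minutes at -20°C.

Timing or dose comes next, so include 0, 2, 6, 12 and 24 hours at 100 ng/mL and 1 µg/mL. Measure background-subtracted nuclear and cytoplasmic intensities separately, since a modest shift is easy to miss beside a bright nucleus.

As a fallback, blot fractions with tubulin, lamin B1 and a soluble nuclear marker to catch leakage. A shift in clean fractions points to a staining problem. If both methods are negative in responsive cells across three experiments, the effect may not hold in your THP-1 stock, and it's worth asking the authors for their exact protocol.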